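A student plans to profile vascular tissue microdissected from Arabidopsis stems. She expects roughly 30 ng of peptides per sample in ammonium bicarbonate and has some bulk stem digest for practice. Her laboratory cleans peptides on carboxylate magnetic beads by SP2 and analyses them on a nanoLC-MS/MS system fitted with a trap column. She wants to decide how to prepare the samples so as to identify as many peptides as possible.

**What should she change in the usual procedure, and why?**

She should add mixed-length polyethylene glycol (PEG) before SP2. The ordinary procedure loses identifications at nanogram inputs, whereas 0.01–0.1% PEG lifts both identifications and signal above those of unprocessed digest, probably by limiting adsorption. She makes a 2% aqueous stock of equal parts PEG 200, 400, 600, 3000, 4000 and 8000, and dilutes it into a final sample volume of 15 µL.

**Could she use the detergent SDS for the same purpose?**

No. With 10 ng on a 15-minute gradient, 0.1% SDS leaves counts slightly below unprocessed digest, and 1% widens peaks and removes around three quarters of identifications.

**How should she choose her dose?**

She divides the practice digest into 30 ng portions, cleans some with each of 0, 0.01 and 0.1% PEG, and leaves others unprocessed. Every final vial gets the same additive. She looks for more identifications and signal than both controls, with no extra peak width, and adopts the lowest dose giving the full benefit.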